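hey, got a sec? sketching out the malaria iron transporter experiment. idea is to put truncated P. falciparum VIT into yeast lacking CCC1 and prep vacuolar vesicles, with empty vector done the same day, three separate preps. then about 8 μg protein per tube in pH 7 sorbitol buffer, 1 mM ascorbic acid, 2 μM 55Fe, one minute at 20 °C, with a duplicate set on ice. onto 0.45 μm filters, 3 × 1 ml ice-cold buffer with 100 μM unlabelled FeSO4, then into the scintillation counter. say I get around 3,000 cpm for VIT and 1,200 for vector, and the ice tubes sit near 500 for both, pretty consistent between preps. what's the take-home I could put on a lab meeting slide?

The filters catch vesicles, so your counts are iron inside them plus whatever sticks to the membranes or filter. Ascorbate keeps the iron as Fe2+, and the washes with unlabelled iron displace much of the surface label. Transport nearly stops on ice while binding largely persists, so those tubes estimate your background. Deleting CCC1 removes yeast's main vacuolar iron importer, and the vector prep tells you how much uptake remains without it.

Subtracting the ice values gives 2,500 cpm for VIT and 700 for vector. That's about 3.6 times the temperature-dependent uptake, with 1,800 cpm per tube attributable to VIT expression. If the VIT vesicles were simply stickier, you'd expect their ice counts to be higher too, but both sit at 500. With matched protein, same-day controls and three consistent preps, transport is the sensible reading.

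For the slide, I'd write: "Truncated PfVIT increases Fe2+ uptake about 3.6-fold in Δccc1 yeast vacuolar vesicles, supporting its role as an iron transporter."

Underneath, plot the ice-subtracted values with the three preps shown as paired points, and put the conditions in the legend (2 μM 55Fe, one minute, 20 °C, pH 7). If you count a known amount of your labelled mix alongside the filters, you can convert the axis to pmol per mg protein per minute, which will make later experiments easier to compare.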